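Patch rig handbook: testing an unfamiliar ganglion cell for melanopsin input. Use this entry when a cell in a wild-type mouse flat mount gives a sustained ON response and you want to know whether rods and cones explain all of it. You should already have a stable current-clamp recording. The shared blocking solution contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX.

1. Prepare ACET, a GluK1 kainate antagonist, as well. The shared solution can spare OFF transmission, leaving steady hyperpolarization during light and a burst afterward.
2. Record in plain medium, then L-AP4, then all three blockers. Do this for ON cells too, because L-AP4 can reveal OFF input.
3. Add 1 μM ACET before judging the cell. This matters most, since it largely eliminates a remnant easily mistaken for melanopsin input.
4. Test each stage with 15-second steps covering 11 to 13.5 log photons/cm²/s. Leakage barely varies over this range, whereas melanopsin depolarization emerges slowly near 12, grows with brightness and survives ACET.
5. Measure the lower voltage envelope over the closing five seconds against baseline, and view offset separately. Transients can disappear while sustained input continues.
6. Run time-matched controls without ACET, because the earlier drugs may still be washing in.
7. Confirm the ACET effect in your own voltage traces. Labs disagree, most cell types are untested, and population spike recordings may conceal the leak.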